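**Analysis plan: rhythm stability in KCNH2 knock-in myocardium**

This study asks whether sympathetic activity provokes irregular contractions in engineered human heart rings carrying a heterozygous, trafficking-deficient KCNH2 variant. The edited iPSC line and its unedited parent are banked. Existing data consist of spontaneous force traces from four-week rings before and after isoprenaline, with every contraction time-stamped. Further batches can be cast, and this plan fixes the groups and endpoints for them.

The edited gene is expressed in sympathetic neurons as well as muscle, so the trigger may lie in hyperactive nerves. Isoprenaline bypasses them and can lower variability where neuronal stimulation raises it. The primary analysis will therefore use rings fused with sympathetic organoids for six weeks.

Groups will comprise unedited tissues, fully edited tissues, and unedited muscle with edited neurons. Following baseline recording at the calcium concentration giving half-maximal force, each will receive 100 nM atropine to block muscarinic input, then 30 µM nicotine.

The primary endpoint is the standard deviation of interbeat intervals during the first 30 seconds minus its baseline value, compared across groups. Longer windows could dilute a transient response. Trace review will distinguish extra beats from smooth acceleration.

Acceleration in controls will verify coupling, and all nonresponders will be reported. Neuron-free edited rings will test for direct nicotine effects. Secondary arms will receive 1 µM isoprenaline or 1 µM propranolol pretreatment. Persistence under propranolol will not exclude neuronal triggering. Prior evidence covers few variants, so comparisons will be two-sided.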